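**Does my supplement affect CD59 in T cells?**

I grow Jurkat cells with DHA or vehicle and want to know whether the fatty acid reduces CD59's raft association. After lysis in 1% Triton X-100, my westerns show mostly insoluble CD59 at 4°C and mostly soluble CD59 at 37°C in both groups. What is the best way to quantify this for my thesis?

Quantifying those lanes alone could lead you to call DHA inactive even if it loosens CD59 considerably. You have measured at a ceiling and a floor. Differences in strength emerge between them, where a weakened association gives way while a normal one persists.

Run vehicle cells through a short temperature series centered on 20°C. Support for that number is narrow, so let your own series decide: you want CD59 just starting to leave the pellet. Commit to that condition, then extract equal numbers of treated and vehicle cells side by side for 10 minutes in a thermostatted block. Bring the detergent to temperature beforehand and keep the spins there too.

Make the fractions up to equal volumes, blot, and compute (pellet − background)/(soluble − background). Use Welch's t-test on at least three independent experiments.

Retain your original conditions to show that CD59 behaves properly, and verify that a cytosolic marker stays soluble. In the thesis, call any decrease reduced detergent resistance, which is only an indirect measure of raft association.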